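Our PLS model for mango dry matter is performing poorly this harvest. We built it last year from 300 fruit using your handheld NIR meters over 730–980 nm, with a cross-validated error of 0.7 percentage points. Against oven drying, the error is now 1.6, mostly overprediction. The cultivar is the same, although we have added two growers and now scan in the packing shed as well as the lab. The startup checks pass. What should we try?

Your model most likely needs a bias correction and an update with this season's fruit. One-season models often shift, and cross-validation flatters them. First, split the existing errors by location, grower and meter, then work through these causes:

1. If lab scans of the original growers' fruit also read high, suspect the season. If only the new growers' fruit does, suspect orchard differences. For either, add about 100 fruit covering all growers and maturities to the original 300 and refit.
2. If the shed is worse, suspect fruit temperature, which shifts the water band near 970 nm. Scan 20 fruit at roughly 15, 25 and 35 °C and include those spectra in the model. Also compare shaded and unshaded scans, and shield the meter if they differ.
3. If one meter stands out, scan the same 20 fruit on each and correct its offset. Startup checks don't guarantee agreement.
4. Check that the oven method is unchanged, sampling the scanned spot to the same depth, weighing immediately and drying at about 65 °C to constant weight.

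To keep working meanwhile, subtract the mean error measured on 30 representative fruit under shed conditions, and verify on another 20. If the error stays above about 1 point, use oven results for borderline lots until you refit. Validate by holding out whole growers or harvest dates, and expect roughly 0.8 to 1.0.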